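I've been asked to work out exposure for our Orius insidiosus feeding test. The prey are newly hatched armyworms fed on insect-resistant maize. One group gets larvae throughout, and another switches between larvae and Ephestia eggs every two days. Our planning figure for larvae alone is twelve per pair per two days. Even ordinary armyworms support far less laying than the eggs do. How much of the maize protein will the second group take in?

Halving is tempting, but twelve is the appetite of underfed bugs. Mine will come off eggs able to sit out most of the gap, so I should expect roughly a third as much feeding, even with only larvae available. That gives 0.3 × 12, or three to four per larval period. With larvae present half the time, relative dose is about 0.3 × 0.5 = 15%, assuming equally complete meals. The 0.3 is thinly supported, so I'll count survivors over several pilot cycles, correcting against predator-free dishes, before calling any milder effect tolerance.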